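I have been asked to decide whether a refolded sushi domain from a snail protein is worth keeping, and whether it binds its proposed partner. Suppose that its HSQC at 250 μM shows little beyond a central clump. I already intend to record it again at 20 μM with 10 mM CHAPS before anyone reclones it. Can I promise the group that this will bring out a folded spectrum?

No, I can't. Refolded TGM-D1 goes from mostly random-coil peaks to many dispersed ones under those conditions, but recovery in other domains is unproven. It is still the right first move, because the clump alone could make me discard useful protein. I'll make both changes together, since the contribution of each is unsettled. Detergent might hide an interaction, so I'll test binding without it, watching the labeled partner's peak heights and positions as I add unlabeled domain. If the clump persists in CHAPS, I'll turn to disulfides, refolding and boundaries.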